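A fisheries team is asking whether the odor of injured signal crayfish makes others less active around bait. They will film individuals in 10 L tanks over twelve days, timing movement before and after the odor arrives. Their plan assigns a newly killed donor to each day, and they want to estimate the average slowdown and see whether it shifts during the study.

Each response reflects the test animal, that day's conditions and the donor's potency. When donor and day change together, their effects cannot be separated. Holding potency constant requires one shared pool, which must be large enough and last long enough.

Dilution supplies the volume. Exposure equals donors per liter of working solution × dose volume ÷ tank volume. Flushing a killed donor's cuts with 100 mL gives 10 donors per liter. Diluted tenfold, a 20 mL dose gives 1 × 0.02 ÷ 10 = 0.002 donors per liter, about ten times a level that still fully alarms northern crayfish. Three donors thus provide 150 doses, replacing twelve animals.

Freezing supplies the time, since northern crayfish rinse remains active for roughly a month. So filter and pool three rinses, freeze daily aliquots immediately at −20°C, and dilute after thawing, using each within 3.5 hours.

Reports on freezing conflict, and signal crayfish may differ. Before committing, test fresh cue, frozen cue and water at the intended dilution, because strong doses can conceal lost potency.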